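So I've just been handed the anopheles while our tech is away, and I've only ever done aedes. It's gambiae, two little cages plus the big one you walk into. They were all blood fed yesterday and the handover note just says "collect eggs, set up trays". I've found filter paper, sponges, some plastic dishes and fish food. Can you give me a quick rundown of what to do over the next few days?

The big difference from Aedes is that gambiae eggs can't be dried and stored, so keep them wet.

Tomorrow afternoon, put out dishes of filter paper on soaked sponge, one per small cage and one or more near where females rest in the walk-in. If its floor is shiny, aim a dim lamp at the dishes there all night, or eggs often end up on the floor. Leave room lights on their normal cycle. Keep 10% sugar available. Collect next morning, and repeat for a second night.

Rinse the eggs into trays holding 2 cm of dechlorinated water at 27 °C, edged with filter paper so they don't strand. Label by cage. They hatch in about two days.

Thin to roughly 200 larvae per litre and dust a tiny pinch of finely ground fish food on the surface daily, increasing as they grow. If the water clouds, change it and feed less. Expect pupae about a week after hatching, and pick them daily.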